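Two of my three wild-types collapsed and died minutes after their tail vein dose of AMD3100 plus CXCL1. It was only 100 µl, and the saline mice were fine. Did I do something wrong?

Probably nothing was wrong with your technique. My best bet is the timing: AMD3100 and intravenous CXCL1 given together can rapidly kill even wild-types, at doses tolerated when AMD3100 goes in 20 minutes earlier. The mechanism is uncertain, though CXCL1 may lodge activated neutrophils in lung capillaries. The healthy saline mice make the volume an unlikely cause.

Next I'd suspect acute AMD3100 toxicity, because the usual 5 mg/kg is a subcutaneous dose and has less margin as an intravenous bolus. The third possibility is a preparation problem, such as a dilution slip, precipitate or wrong pH. Recalculate from the vial labels first: for a 25 g mouse, 5 mg/kg is 125 µg, or 1.25 mg/ml in 100 µl. Check the CXCL1 units too, inspect any leftover mixture, and spot some on pH paper.

Pause dosing, report the deaths to your vet, and have the survivor checked. Ask about lung histology if the carcasses are fresh, and refrigerate them rather than freezing. Vessels packed with neutrophils, along with edema, would favor the combination, while tremors or convulsions before death would lean toward AMD3100.

Once the change is approved, make fresh, separate solutions and give AMD3100 first, at 5 mg/kg subcutaneously. Wait at least 20 minutes before intravenous CXCL1. Mobilization peaks at about an hour, so you can give it at around 45 minutes, over 30 seconds or so, and bleed 15 minutes later. The effect of timing may not hold in every lab, so check it in a small pilot. Try each agent alone first, then the staggered pair with about a quarter of your CXCL1 dose. If only the combination causes trouble, fall back on GROβ at 2.5 mg/kg with AMD3100, both subcutaneous, collecting at 15 minutes.

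Dose one mouse at a time and watch it through to collection before starting the next, with euthanasia ready for gasping or collapse. If you have mutants waiting, hold them back until the wild-types tolerate the regimen.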